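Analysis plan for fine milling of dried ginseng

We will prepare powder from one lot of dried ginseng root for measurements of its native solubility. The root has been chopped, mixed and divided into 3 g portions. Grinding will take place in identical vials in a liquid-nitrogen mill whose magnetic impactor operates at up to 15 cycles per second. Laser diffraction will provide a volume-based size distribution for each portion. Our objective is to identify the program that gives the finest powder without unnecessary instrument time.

The primary comparison will be between impactor rates. We will not assume that the maximum is best or model size against total impact count, because the response to rate can be U-shaped. Beyond the optimum, more impacts per second produce coarser material, potentially by a factor of about two, and extending the run may leave that penalty intact.

The reference program will consist of 5 minutes of precooling followed by four 3-minute cycles at 10 per second, with 1-minute cooling pauses. Separate portions will receive the same schedule at 8, 12 and 15 per second. Any additional rates will lie close to the leading candidate, as the minimum may be narrow.

The primary outcome will be the surface-weighted mean diameter, D[3,2] = 1/Σ(vᵢ/dᵢ), where dᵢ is a bin's diameter and the volume fractions vᵢ sum to one. The secondary outcome will be D90, the diameter below which 90% of the volume lies. We will report any disagreement between their rankings.

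Duration will be examined only after a rate has been selected. We will compare four cycles of 1, 2, 3, 4 and 5 minutes and retain the earliest point at which size levels off. A plateau at a high rate will prompt a slower run before any extension. Should testing prove impossible, we will use four 4-minute cycles at 10 per second and label the program unverified.

Confirmation will use newly milled portions at the selected and adjacent rates, with the vial load as the unit of replication. This is necessary because the starting values have little supporting evidence across materials or instruments. A different material, mass or vial will trigger another rate comparison, and our conclusions will not extend to ball or rotor mills.

Although roasting at 180 °C for 15 minutes can give finer powder, we will exclude it because it changes composition and the solubility we intend to measure.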